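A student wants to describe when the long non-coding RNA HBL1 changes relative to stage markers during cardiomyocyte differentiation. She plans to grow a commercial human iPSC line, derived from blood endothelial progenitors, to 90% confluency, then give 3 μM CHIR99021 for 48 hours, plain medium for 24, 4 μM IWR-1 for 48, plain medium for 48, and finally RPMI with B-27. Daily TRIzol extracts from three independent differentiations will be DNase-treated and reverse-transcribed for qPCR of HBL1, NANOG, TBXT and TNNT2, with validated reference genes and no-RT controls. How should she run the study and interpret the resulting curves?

The question concerns the order of events within a differentiation, and measuring all four transcripts in the same extracts suits it well. DNase treatment and no-RT controls address genomic DNA, while validated reference genes allow comparison across days.

Could the pattern be peculiar to this line? Lines do differ in their response to CHIR99021, and so in the speed and efficiency of differentiation. However, HBL1 is being timed against markers in the same cultures, so a faster or slower line should shift them largely together. Line differences would matter for a claim about all human iPSCs, but they do not undermine a description of this one, provided its markers progress normally.

She should therefore run the study as planned, sampling from day 0, before CHIR99021, until about day 12 to 15, at the same hour daily and before any medium change. She should normalize to the reference genes and plot each differentiation separately, along with the mean and spread. NANOG should fall over the first few days, TBXT should peak around days 1 to 2, and TNNT2 should rise from roughly days 6 to 8. An HBL1 change accompanying NANOG loss would associate it with exit from pluripotency, one tracking TBXT with mesoderm induction, and one tracking TNNT2 with cardiomyocyte formation. Whichever pattern recurs in all three runs gives HBL1's timing in this line, to about a day.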